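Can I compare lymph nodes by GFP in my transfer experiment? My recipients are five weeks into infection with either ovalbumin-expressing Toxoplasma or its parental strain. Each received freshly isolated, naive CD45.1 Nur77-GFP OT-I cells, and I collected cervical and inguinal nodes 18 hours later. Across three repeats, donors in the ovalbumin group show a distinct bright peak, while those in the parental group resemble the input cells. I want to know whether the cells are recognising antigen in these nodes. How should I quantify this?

Best answer: Go ahead and use GFP.

The reporter can mislead when cells are expanded in culture, transferred into chronically infected mice and examined a week later. GFP may then look the same with and without antigen, even though the cells have divided far more with it. The reason is unsettled, but carryover from culture, induction by the infection itself and decay of an earlier signal are all candidates. In that design, division-dye dilution relative to the parental infection should decide the result.

You harvested naive cells at 18 hours, and your bright peak appears only with ovalbumin. That separation is exactly the validation the reporter needs. A division dye would tell you little, because naive cells have generally not divided so soon.

1. Gate live, single CD8 cells, and identify donors by CD45.1. Check that each sample has enough donor events for a stable percentage.
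2. Within each repeat, set a GFP-high threshold at the upper edge of the donor distribution in parental-infected mice. Naive reporter cells have some basal GFP, so non-reporter host cells would put this threshold too low.
3. For every sample, calculate 100 × GFP-high donors / all donors. Record median GFP as a supporting measure.
4. For each node type, subtract the mean percentage in the parental group from the mean in the ovalbumin group.
5. Estimate that difference and its confidence interval with the mouse as the unit and the repeat as a block. A reproducibly positive difference indicates recent antigen-dependent TCR signalling.

Analyse the inguinal nodes against their own parental controls, since distant nodes may also hold antigen. If you compare the two sites directly, pair them within each mouse. Your short interval leaves little time for activated cells to move between nodes, so recognition most likely occurred where you found them.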